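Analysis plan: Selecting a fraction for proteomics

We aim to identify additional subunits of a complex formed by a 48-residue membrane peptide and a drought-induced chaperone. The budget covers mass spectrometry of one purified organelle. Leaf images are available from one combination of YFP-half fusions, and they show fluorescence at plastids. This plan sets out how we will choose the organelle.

Purification will wait until the location has been tested with the fragments reversed. A tag heavier than the peptide can close off one destination while permitting bright signal at another, so the existing images could commit us to an incomplete or artificial fraction.

Both assignments will be combined with plastid, mitochondrial and ER markers, alongside negative and single-color controls. We will repeat this panel with the peptide tagged at its opposite end. Infiltrations will begin at OD600 0.1 per strain, with live imaging three days later, followed by a density series. Overlap will be scored per configuration in three experiments. Each protein will also be viewed alone with a full-length fluorophore.

If all configurations indicate plastids, we will purify plastids. A site appearing only at high density will be treated as doubtful. If configurations differ at low density, every observed site remains a candidate, and immunolocalization of untagged peptide will guide the choice. We cannot predict a disagreement, since little is known about how often tags conceal compartments. Any supported site left unsampled will be named in the report.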